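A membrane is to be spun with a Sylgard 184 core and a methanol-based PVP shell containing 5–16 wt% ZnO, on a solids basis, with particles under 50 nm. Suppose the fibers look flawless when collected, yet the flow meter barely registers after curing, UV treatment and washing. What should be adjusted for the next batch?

ZnO in this shell produces a nearly airtight finished film, however good the unwashed fibers look, and much of it rinses out. Pinched or sealed pores are the prime suspect. Behind that could lie either a poor cure that lets cores merge or ZnO bonding cured fibers under UV.

Adding ZnO last retains more and usually preserves airflow. Spin without particles, cure and wash, then immerse the mat in ZnO in isopropanol under 365 nm light at 5 mW/cm² for two hours. Accept batches on washed-mat airflow against several plain controls.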